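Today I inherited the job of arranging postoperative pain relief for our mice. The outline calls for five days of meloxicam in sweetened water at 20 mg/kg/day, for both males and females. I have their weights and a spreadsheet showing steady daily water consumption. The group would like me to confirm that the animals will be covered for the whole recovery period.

I could easily hit the daily target, but when would they swallow it? They would drink mostly overnight, and mice clear half their meloxicam in about 2.3 hours. Using 0.5^(hours ÷ 2.3), I get only 3% remaining after twelve hours without a drink. I should expect afternoons below the estimated therapeutic range, however good the spreadsheet looks. That range comes from cats and dogs, so I cannot be certain they would hurt, but I cannot promise coverage.

Could I add more? No, this course can already injure the stomach and intestine, and females in particular can become gravely ill. Starting early will not help either, because so little carries over.

I will ask our veterinarian about switching to carprofen or another route, with separate cover around surgery. If the replacement is untested, I need dawn and dusk plasma from both sexes, early and late in the course, plus gut histology. I also want afternoon pain assessments, with medicated, unoperated mice to help me distinguish side effects from pain.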